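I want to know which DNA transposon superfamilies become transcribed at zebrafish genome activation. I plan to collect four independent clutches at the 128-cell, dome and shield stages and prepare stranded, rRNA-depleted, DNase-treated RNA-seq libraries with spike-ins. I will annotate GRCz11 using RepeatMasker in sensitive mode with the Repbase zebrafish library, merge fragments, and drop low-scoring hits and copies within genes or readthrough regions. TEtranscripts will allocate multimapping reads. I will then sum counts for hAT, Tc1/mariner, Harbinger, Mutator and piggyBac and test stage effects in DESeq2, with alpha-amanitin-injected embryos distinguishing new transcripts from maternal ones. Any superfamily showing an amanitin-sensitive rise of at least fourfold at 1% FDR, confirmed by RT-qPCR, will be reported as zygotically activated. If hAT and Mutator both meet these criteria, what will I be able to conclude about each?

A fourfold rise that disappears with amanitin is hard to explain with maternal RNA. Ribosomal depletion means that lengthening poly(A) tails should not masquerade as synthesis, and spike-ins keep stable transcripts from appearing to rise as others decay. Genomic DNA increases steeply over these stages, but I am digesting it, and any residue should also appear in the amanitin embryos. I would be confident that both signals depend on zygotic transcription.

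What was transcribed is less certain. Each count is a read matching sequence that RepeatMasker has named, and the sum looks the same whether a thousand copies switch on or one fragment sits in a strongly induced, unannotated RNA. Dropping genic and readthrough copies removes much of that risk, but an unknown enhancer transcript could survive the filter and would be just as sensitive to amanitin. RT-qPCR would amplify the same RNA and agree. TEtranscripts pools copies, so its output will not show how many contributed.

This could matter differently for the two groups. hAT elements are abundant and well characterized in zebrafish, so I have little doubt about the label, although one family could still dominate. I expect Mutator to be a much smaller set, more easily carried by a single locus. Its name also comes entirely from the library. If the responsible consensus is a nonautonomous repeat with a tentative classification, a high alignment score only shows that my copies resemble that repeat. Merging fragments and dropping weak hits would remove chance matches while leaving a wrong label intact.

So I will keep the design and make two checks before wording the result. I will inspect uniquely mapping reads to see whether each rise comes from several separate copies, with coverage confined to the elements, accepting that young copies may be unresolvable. The second check concerns the name. What evidence would be independent of the original classification? Inverted ends and target site duplications of similar length occur in unrelated superfamilies, and they may be why these repeats were called Mutator in the first place. The catalytic domain of the transposase is much more diagnostic. I will therefore translate each contributing consensus in six frames and align it with trusted Mutator transposases from other organisms, including hAT and P proteins as alternatives, to see whether the catalytic residues and surrounding blocks line up. A family without that domain will count only if shared terminal sequences and duplications link it to one that passes.

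If both groups meet my expression criteria, I can conclude that some hAT sequences are zygotically transcribed, without implying transposition. The other signal shows zygotic transcription of repeats annotated as Mutator, whose identity remains unverified until that alignment supports it. If no family passes, I will report them as unclassified repeats, with no Mutator activation confirmed.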